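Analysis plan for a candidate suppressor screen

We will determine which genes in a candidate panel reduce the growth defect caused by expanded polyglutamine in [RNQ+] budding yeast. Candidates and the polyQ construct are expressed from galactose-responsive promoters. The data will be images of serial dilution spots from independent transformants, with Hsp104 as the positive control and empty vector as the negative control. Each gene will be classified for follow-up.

The natural first choice is to spot uninduced cultures on galactose and disregard isolated colonies. That would favor false negatives here. PolyQ aggregates within hours, before a suppressor induced alongside it has much chance to work, and even Hsp104 may appear to fail. Our primary comparison will therefore use cultures induced overnight before plating.

**Preparation.** All transformants will be newly made from a single [RNQ+] stock and grown with matched histories in selective lactate at 30°C. One portion of each will spend the night in selective 2% galactose while another continues in lactate. Both will be adjusted to equal density and spotted in tenfold steps on selective galactose and glucose.

**Calibration.** The benefit of preinduction is documented only qualitatively and for few suppressors. We will first run the controls through both routes and fix an induction time that gives even Hsp104 growth with vector still inhibited. We will avoid extended passaging, which can itself increase soluble Rnq1.

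**Primary outcome.** A hit must show uniform growth exceeding identically preinduced vector across independent transformants. Weak glucose spots will not exclude a preinduced sample, because they reflect killing in liquid as well as loading.

**Secondary outcome.** We will count isolated colonies in directly spotted samples at matched dilutions. Their recurrence with a candidate, but not with vector, will count as supporting evidence. Even growth by this route will indicate immediate protection.

**Confirmation.** Because preinduction can enrich escapers, hits must survive retransformation and retain polyQ expression. We will fractionate Rnq1 into supernatant and pellet, and compare its soluble share with vector after one and seven days of candidate expression without polyQ.

**Interpretation.** Gradual seed loss followed by outgrowth is the probable basis of delayed rescue. Where seed loss depends on the candidate, we will report suppression without claiming protection of prion-bearing cells.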